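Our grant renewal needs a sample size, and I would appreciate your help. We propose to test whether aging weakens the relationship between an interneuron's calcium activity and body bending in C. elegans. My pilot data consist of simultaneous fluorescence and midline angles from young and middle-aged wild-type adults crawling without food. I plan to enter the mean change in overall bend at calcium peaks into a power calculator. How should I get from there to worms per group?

Start by estimating separate effects for undulation and turning. When either increases, the other commonly declines, so overall bend may yield a tiny effect and an enormous sample size despite a real response. Measures based on sign or phase can be equally blind to it.

Fit principal components to the young adults' postures, including turns, and use them at both ages. With angle vector θ and leading components e₁ and e₂, form u = (θ·e₁)e₁ + (θ·e₂)e₂. Your endpoints are Σ|uᵢ| for undulation and Σ|θᵢ − uᵢ| for turning. Make sure u still shows orderly travelling waves in the older worms.

Within forward bouts, average each endpoint over a second or two at calcium peaks and subtract the preceding baseline. Reduce this to one response per worm for each mode. Give the calculator the between-worm standard deviation and the smallest age difference you care about, allowing for two tests.

This masking has only narrow support in neural recordings, so confirm that your pilot responses exceed those from time-shifted traces before budgeting around them.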